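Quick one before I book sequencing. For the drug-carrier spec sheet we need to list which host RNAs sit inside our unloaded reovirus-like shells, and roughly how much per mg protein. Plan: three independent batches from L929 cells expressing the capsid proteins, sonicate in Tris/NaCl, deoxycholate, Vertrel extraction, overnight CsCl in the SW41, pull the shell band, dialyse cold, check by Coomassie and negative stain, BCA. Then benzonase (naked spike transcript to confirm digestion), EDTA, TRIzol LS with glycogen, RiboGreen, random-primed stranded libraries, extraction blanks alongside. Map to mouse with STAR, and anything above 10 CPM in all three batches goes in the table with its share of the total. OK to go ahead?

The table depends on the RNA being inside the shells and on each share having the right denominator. The denominator is simple bookkeeping if shares refer to all reads, but "inside" is harder. Would this procedure yield RNA even if the cells made no shells? It collects whatever survives Vertrel, sits at the shell density and resists benzonase. Host complexes that shield their RNA could do all three, and textbook densities cannot exclude them from a whole-cell lysate. Unloaded shells may hold so little RNA that carryover too slight for Coomassie or negative stain supplies most of the library.

Nothing planned would expose this. The naked spike tests only unprotected RNA, the blanks never meet lysate, and background would recur above 10 CPM in every batch. Both the list and the mass per mg are at risk.

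Before booking, add equal numbers of capsid-free L929 cells to each batch, process them identically, and collect the shell band's position even if nothing is visible. Then list only RNAs clearly enriched over that mock, applying the same rule to rRNA, and subtract its yield before quoting amounts per mg.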